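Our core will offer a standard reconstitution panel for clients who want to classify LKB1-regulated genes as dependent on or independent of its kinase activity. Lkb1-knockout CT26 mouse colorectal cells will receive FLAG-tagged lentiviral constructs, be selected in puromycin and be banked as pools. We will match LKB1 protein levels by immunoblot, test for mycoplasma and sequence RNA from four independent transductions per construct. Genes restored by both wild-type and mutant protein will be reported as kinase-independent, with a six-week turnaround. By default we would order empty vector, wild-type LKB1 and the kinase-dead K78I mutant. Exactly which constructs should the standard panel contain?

The classification rests on one inference: if the mutant restores a gene, kinase activity was unnecessary. Each component must therefore be judged by whether it could create or conceal rescue.

Lentiviral integration and puromycin selection alter transcription, but the empty vector shares both, and four independent pools average out insertion effects. Mycoplasma and unequal protein abundance are already checked. The FLAG tag needs placing correctly, because LKB1 ends in a farnesylation motif that a C-terminal tag would disable. An N-terminal tag avoids this.

The mutant is the weaker assumption. K78I removes the lysine that positions ATP, but substitutions at this position can leave kinases with some activity. Lentiviral expression may exceed the endogenous level, and LKB1 acts through downstream AMPK-family kinases, so a small residue of activity could restore sensitive transcripts substantially. Those genes would be reported as kinase-independent. Matching the mutant to wild type by immunoblot would not detect this, and replication would simply reproduce it. How much activity K78I retains in CT26 is uncertain, but the service would be relying on there being effectively none.

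D194A removes the aspartate that coordinates the catalytic magnesium and should be a more stringent null. From recollection, it also retains binding to STRAD and MO25, which matters because a mutant that lost its partners would make scaffolding functions look kinase-dependent. Keeping K78I alongside it would add four libraries, yet rescue by K78I alone could not establish independence.

The risk of false kinase-independent calls is sufficient to change the default. The standard panel should contain three constructs in the same backbone: empty vector, N-terminally FLAG-tagged wild-type LKB1 and N-terminally FLAG-tagged LKB1 D194A. Before launch, the core should confirm once that D194A co-precipitates STRAD and MO25, and that it leaves AMPK Thr172 phosphorylation under energy stress no higher than in empty-vector cells.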